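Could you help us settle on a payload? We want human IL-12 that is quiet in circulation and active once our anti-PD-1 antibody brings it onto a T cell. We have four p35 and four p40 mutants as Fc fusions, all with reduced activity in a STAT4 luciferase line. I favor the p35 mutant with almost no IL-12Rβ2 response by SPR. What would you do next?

I would let whole-cell binding make the choice. Your favorite has an intact p40, so it may still be captured by IL-12Rβ1, in which case PD-1 anchoring will probably leave it weak. Put all eight Fc fusions and wild type on cells carrying both receptor chains, from 10 pM to 1 µM, and measure anti-Fc fluorescence minus that on receptor-negative cells. Advance those that have lost most binding yet still drive luciferase at high doses, looking first among the p40 mutants. Then confirm rescue directly, using matched anti-PD-1 and control fusions on PD-1-positive reporters.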